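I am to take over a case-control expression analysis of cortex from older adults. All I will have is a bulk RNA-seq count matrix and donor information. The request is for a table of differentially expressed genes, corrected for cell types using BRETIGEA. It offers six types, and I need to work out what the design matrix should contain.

Using all six feels thorough, but a column only controls for a cell type to the extent that it measures it. Five of these lists hang together in aged cortex, with median correlations of about 0.4–0.8. The oligodendrocyte progenitor (OPC) list sits near 0.1, and swapping its markers changes the estimates. Nothing about the finished score would warn me, and readers would assume OPCs were taken care of.

Perhaps the genes follow OPCs badly, or perhaps OPC numbers differ so little between people that noise wins. Neither idea has been tested, and I don't need to choose, because both leave me without a dependable measure of sample differences.

So I begin with neurons, astrocytes, oligodendrocytes, microglia and endothelial cells. I should also read the donor sheet. The weak correlations are documented for prefrontal and temporal cortex in older people of European ancestry, with or without Alzheimer's disease. For another region or population, I need evidence from this matrix, as I do before adding OPCs anywhere.

First I'll ask whether the genes agree. On normalised log expression, I'll correlate every pair among each type's 100 highest-ranked markers and record the median Pearson coefficient. Expression-matched random genes will show me what unselected genes achieve.

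Then I'll ask whether the estimates agree. I'll make 100 versions of the composition table, each built from 25 markers per type picked randomly from its best 250, and correlate the versions type by type.

For OPCs, I want a marker median of around 0.4, plainly above the random set, and versions as alike as those of the other types. Even that would only tell me the score is consistent.

In the write-up, I'll note that omission leaves genuine OPC variation unaccounted for and has no demonstrated advantage for the gene table. The design gets five cell columns, and a sixth only if both answers are yes.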